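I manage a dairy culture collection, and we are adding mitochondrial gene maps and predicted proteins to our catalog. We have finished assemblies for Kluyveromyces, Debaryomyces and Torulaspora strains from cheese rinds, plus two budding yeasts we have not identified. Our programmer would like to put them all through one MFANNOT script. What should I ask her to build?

Ask her for a shared gene-finding stage followed by a translation stage configured per strain.

Gene finding should always call MFANNOT with `-g 4`, even for strains whose biology suggests code 3. Under code 3, the program can mistake AUA triplets in AT-rich spacers for initiators, stretching genes at their 5′ ends. Code 4 avoids this and still reads UGA as tryptophan.

For translation, establish what CUN encodes in each strain, using Codetta or conserved protein positions. Where it is leucine, keep the code 4 proteins. Where it is threonine, have the script splice the annotated exons, translate them with code 3, and overwrite both the proteins and the recorded code. She should allow custom tables too, because many yeasts that use threonine at CUN seem to keep isoleucine at AUA. Mark assignments based on very few codons as uncertain.

The script should flag core genes that lack an initial AUG or differ from curated relatives in length or N-terminal alignment. Review these yourself, watching also for misplaced introns.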